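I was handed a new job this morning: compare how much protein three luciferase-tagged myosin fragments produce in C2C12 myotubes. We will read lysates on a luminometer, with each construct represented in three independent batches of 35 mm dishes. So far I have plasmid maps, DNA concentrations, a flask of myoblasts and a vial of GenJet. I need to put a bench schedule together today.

Above all, I must transfect the myoblasts while they are attached and nearly confluent, then start differentiation that afternoon. GenJet's instructions would have me treat them in suspension, which compromises fusion. A luminometer would still give me numbers, and I might never notice that they came from dishes with hardly any myotubes. Using more cells would not fix that, and delivering DNA after the myotubes mature would fail too.

I will put 300,000 cells in each dish on Monday evening, aiming for about 95% confluence on Wednesday morning. Then I will make up 2 µg plasmid and 8 µL GenJet in 200 µL serum-free DMEM per dish and give it 15 minutes at room temperature.

That volume barely covers a dish, so I will remove the growth medium and put a separate 200 µL serum-free DMEM on the cells before dripping in the mixture. This way the complexes stay concentrated while forming. The dishes get 20 minutes at 37°C. I should expect no clear benefit from doubling the dose or exposure.

Next I add 2 mL warm growth medium and incubate for 3.5 hours, a practical interval that may not be the best one. I rinse with PBS and feed 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. It needs replacing daily, including the weekend.

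Day 7 is my provisional harvest, when expression should be flattening and the sheet should still be attached. The evidence is thin and concerns a different tagged fragment, so I will run a time course first. Before lysing anything, I will look for long myotubes in every dish. Then I can compare constructs within each batch at identical reader settings and check the ranking by Western blot.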